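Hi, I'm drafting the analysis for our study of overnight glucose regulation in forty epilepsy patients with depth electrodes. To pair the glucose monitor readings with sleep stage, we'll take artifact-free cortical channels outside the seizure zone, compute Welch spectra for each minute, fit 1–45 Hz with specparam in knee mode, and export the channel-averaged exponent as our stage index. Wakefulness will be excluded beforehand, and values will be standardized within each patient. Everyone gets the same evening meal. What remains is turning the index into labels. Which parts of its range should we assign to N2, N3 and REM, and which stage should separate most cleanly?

The tempting assignment puts the highest exponents in N3, intermediate values in N2 and the lowest in REM. That ordering is reasonable for a single straight line fitted across a broad band, because slow waves raise the low-frequency end and steeply tilt the N3 spectrum. Clean channels outside the seizure zone limit epileptic contamination, and excluding wakefulness removes a major source of confusion with REM.

The fitting step, however, changes what the number means. In knee mode, the exponent describes the falloff above the bend, while the low-frequency shape goes largely into the knee, offset and fitted peaks. Exporting only the exponent discards much of the slow-wave information that defines N3, along with the spindles that mark N2. A REM spectrum that stays flat to a relatively high knee and then drops sharply can return a larger exponent than an N3 spectrum that falls steadily from 1 Hz. The expected order can therefore compress or reverse. When the knee lies near or below 1 Hz, it is also poorly constrained and trades off against the exponent.

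Averaging channels reduces noise but cannot restore the discarded information. Standardizing within patients preserves whatever order the fit produced, while making any cutoff depend on each patient's mixture of stages. The shared meal has no bearing on this error. Since N3 concentrates early in the night and REM late, swapped labels could attach the post-meal glucose decline to the wrong stage and still look plausible.

REM may well separate best, at the high end, but that is a conjecture about where these patients' knees fall. No part of this index's range can safely be assigned in advance, because the risk of confusing REM with N3 is substantial. The labels should instead come from conventional scoring, using scalp EEG, eye and chin channels if recorded, or otherwise expert scoring of intracranial slow waves and spindles with REM treated as provisional. The exponent can then be analyzed as a separate continuous measure.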